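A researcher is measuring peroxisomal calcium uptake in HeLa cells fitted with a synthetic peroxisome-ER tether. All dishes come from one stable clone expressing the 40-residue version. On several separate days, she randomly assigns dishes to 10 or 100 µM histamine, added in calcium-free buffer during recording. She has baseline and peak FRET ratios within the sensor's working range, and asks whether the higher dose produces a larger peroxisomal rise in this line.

Begin with what generates a trace. The rise depends on the stimulus, native contacts, the amount of tether on peroxisomes, their position and the contact geometry.

When groups carry different linkers, targeting and position can change along with geometry, and native ACBD5 can hide unequal performance. Such comparisons call for localization matching and ACBD5 depletion. Here, every dish carries the same tether in the same clone, so those starting properties do not differ systematically between doses. An ordinary paired comparison answers the question.

For each cell, calculate rise = peak − preceding baseline. Average by dish and then by dose within each day. Model that average as a shared day term plus a dose effect plus noise. Subtraction removes the shared term, leaving d = mean rise at 100 µM − mean rise at 10 µM.

Across n independent days, report mean(d) ± t × SD(d)/√n, using the 95% two-sided t value with n − 1 degrees of freedom. Show baselines and peaks alongside it. An interval wholly above zero supports a larger response to the higher dose in this clone.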